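Disease severity scales are meant to show how well a plant withstands infection. They can mislead when a resistance gene relieves yellowing but leaves curling intact, because the stubborn symptom dominates the grade. Scoring each symptom separately reveals the protection. More generally, any index that blends changing and unchanging elements makes a pronounced, local effect seem modest and diffuse.

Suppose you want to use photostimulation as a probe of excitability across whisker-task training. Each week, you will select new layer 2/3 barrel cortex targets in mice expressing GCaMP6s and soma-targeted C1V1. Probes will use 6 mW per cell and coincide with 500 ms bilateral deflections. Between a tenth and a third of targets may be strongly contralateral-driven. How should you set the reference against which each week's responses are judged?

A weekly ensemble mean is such an index, with suppressed cells corresponding to yellowing and spared cells to curling. Here the proportions also shift. With a fixed allowance for inhibition, a week rich in driven cells will exceed its reference, and a change in sampling could be reported as increased excitability.

Neurons well driven by the whiskers respond at about the sum of their separate responses. The deficit, roughly 0.1 ΔF/F, belongs to untuned and ipsilateral-preferring neurons. That figure rests on limited evidence, so calibrate it locally.

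1. Map responsiveness and side preference on separate trials each week.
2. Interleave photostimulation (P), whisker (S), combined (C) and blank trials.
3. In baseline sessions, estimate D = P + S − C for each class.
4. Judge later responses within classes, using P + S for well-driven cells and P + S − D for the others.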